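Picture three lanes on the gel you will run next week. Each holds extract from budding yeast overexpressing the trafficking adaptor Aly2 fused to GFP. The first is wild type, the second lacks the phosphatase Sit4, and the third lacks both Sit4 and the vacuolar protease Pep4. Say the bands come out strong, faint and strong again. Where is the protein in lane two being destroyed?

You want to say the vacuole, but you discarded location when you broke the cells open. If Aly2 were simply waiting there undigested, the third strain would have green vacuoles. In fact, its abundant Aly2-GFP is cytoplasmic, and neither Sit4-deficient strain builds up vacuolar GFP.

So add a strain lacking only Pep4, stain all four with the vacuole dye CMAC at 15 μM, and look cell by cell. Whenever a fusion does light up vacuoles, blot for the protease-resistant GFP remnant near 27 kDa. Its share of free plus full-length signal should climb in the depleted mutant and drop without Pep4. That earns you the word "vacuolar."

There is a question at the back. "How much can we trust the pictures? What if they don't settle it?"

Trust them to show where protein accumulates. They can miss a trickle into the vacuole, so they cannot acquit it. When the signal is cytoplasmic, measure mRNA and follow decay in 0.1 mg/mL cycloheximide to investigate the increase. Then write that removing Pep4 raises Aly2, and leave the site unnamed.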